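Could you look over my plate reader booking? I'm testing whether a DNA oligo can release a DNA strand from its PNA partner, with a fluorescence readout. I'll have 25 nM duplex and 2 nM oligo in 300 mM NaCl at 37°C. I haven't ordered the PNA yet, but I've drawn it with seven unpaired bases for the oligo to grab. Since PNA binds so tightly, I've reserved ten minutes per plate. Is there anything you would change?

I would extend those seven bases to ten and book ninety minutes. Tight binding doesn't make this exchange fast, probably because your oligo also has to break tight PNA–DNA pairs. You won't get the all-DNA plateau of 10⁶ M⁻¹s⁻¹ near six bases. Speed improves all the way to ten, where 10⁵ M⁻¹s⁻¹ is still optimistic.

First, redraw the PNA, avoiding purine-rich or self-complementary stretches. You can recover length from the paired region if it stays stable.

Next, schedule from t90 ≈ 2.3/(kR), where R is your excess duplex concentration. At 25 nM, reaching 90% takes about 15 minutes at that optimistic rate and 51 minutes at a safer 3 × 10⁴ M⁻¹s⁻¹. Read every 30 seconds.

Finally, check the rate, because the evidence covers few sequences and your labels could change it. Anneal a matching sample to establish the final signal, fit F(t) = F₀ + A[1 − exp(−k_obs·t)], and divide k_obs by R to obtain k. A 50 nM well should give twice the k_obs. Shorten future bookings only if those measurements allow it.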